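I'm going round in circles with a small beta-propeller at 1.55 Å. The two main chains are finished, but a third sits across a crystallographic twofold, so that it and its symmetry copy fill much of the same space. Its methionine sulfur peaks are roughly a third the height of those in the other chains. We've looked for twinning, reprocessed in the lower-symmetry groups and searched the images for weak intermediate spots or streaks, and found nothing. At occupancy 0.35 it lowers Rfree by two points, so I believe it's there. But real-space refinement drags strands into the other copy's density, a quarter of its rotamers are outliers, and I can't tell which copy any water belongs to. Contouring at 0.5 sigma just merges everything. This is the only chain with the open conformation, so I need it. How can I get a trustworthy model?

Rebuild that chain in a temporary tripled cell, where it needn't overlap its mate. Your checks point to statistical disorder, and the map sums both orientations, so no contour level will separate them.

Start again from your best chain, without waters or alternate conformers and with B-factors reset. Fit it as a rigid body, then as blades, using the sulfur peaks as anchors. Refine with reference-model or ProSMART restraints, releasing only the hinges and keeping inherited rotamers unless difference density objects. Check that contacts with its mate are ignored, since repulsion could cause your outliers. Using TLS and tightly restrained B-factors, compare occupancies from 0.3 to 0.5, as high B-factors also weaken sulfurs. If one-third holds:

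1. Triple an axis, say a, along which sites can hold one orientation, the other and a vacancy without clashes. Check that your space group's operators still reproduce the packing.
2. Copy the ordered chains by one and two original a translations. Include the third chain once, clear of its mates, with everything at full occupancy.
3. Reindex as (3h, k, l) with REINDEX. Extend the free-R flags to all unmeasured reflections, preserving existing assignments. REFMAC5 then fills the missing 2mFo-DFc terms from the model, which separates the copies.
4. Rebuild in Coot at about 1.5 sigma, equivalent to your 0.5. Add waters by hand, at clear peaks with conserved sites or convincing hydrogen bonds. Each round, regenerate the translated chains from one corrected copy and refine with NCS restraints.
5. Collapse to the true cell, delete the duplicates and set the third chain and its solvent to 0.33. Refine once against the original data and check Rfree and difference density. Deposit that model, describing the disorder and supplying the supercell model and map coefficients as supporting material.

Two-thirds of the map terms are calculated, so the fit looks misleadingly good and unbuilt features look weak. Validate geometry and rotamers every round. Difference peaks still repeat with the original cell, so assign them by chemistry and contacts.

The method isn't widely tested, so cross-check doubtful regions. Expand the collapsed model and original data to a subgroup without the twofold, omit one orientation and calculate an mFo-DFc map without refinement. This shows mainly the omitted copy, plus errors from the other.

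Finally, test the opening in the true cell by refining closed and open starting models identically. Compare Rfree, difference density, omit maps and any anomalous sulfur peaks. If open clearly wins, report the backbone movement while staying cautious about side chains. Otherwise you'll need another crystal form, and cross-seeding fresh screens is a good start.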